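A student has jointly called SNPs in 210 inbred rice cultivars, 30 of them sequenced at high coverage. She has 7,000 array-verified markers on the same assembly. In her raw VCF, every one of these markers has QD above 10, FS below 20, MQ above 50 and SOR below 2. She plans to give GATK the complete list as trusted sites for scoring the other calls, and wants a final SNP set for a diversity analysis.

**Question 1. Start by checking the markers' annotations in the callset itself. What do they show?**

They show that she can use the complete list. Variant quality score recalibration goes astray when verified markers are poorly measured by the reads, as indicated by QD < 2, FS > 60, MQ < 40 or SOR > 3. Those markers teach the model to tolerate artifacts, and a high-sensitivity tranche lowers its cutoff to preserve them. All her markers clear all four limits in her own VCF, so there is nothing to remove and her plan is sound.

**Question 2. How should she run the recalibration?**

She should proceed in the usual way. She extracts the 7,000 marker records and passes them to VariantRecalibrator as both training and truth. For 95% confidence, the prior is Q = −10 log10(1 − 0.95), or about 13. The input is the whole raw callset, with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff as starting annotations. She then applies the model at 99.9% sensitivity. Keeping nearly every truth site is a reasonable demand here because those sites are well called.

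**Question 3. How can she judge the finished SNP set?**

She can compare it with a conventionally hard-filtered set, first excluding the SNPs they share so that differences are visible. A separate run with cleaned markers would add nothing, because the list would be identical.

From the 30 high-coverage cultivars, she builds a benchmark of hard-filtered SNPs with no missing genotypes, at least two copies of the minor allele and no more than 20% heterozygosity. Each method's remaining SNPs should recover the benchmark's principal component groups and come close to its linkage disequilibrium decay. Indistinct groups or steeper decay in the recalibrated set would justify trying a stricter tranche. This check is only indirect, since the benchmark also depends on hard filters.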